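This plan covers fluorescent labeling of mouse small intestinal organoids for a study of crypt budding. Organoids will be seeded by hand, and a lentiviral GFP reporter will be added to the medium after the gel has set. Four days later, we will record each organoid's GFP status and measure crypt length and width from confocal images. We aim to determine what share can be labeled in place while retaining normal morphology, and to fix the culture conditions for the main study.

Our preferred gel will be Matrigel combined 1:1 with 0.5 wt% alginate microgels. In patient-derived triple-negative breast cancer organoids, it raises labeling from almost none in set Matrigel to about nine in ten. That gain has not been established for intestine, so a small pilot will come first.

The composite, pure Matrigel and Matrigel diluted 1:1 with medium will each receive an identical overnight dose after setting. Organoids transduced in suspension will show whether the vector works, and vector-free wells will define background. For each well, we will report positive organoids over total organoids, crypt dimensions and whether the dome held its shape.

The chosen mixture preserves mouse intestinal crypt shape. We will not use 1 wt% microgels or a 2:1 slurry-to-Matrigel ratio, as either shortens and widens crypts. Organoids will be kept near the medium because deep ones stall.

The main study will use whichever gel gives good labeling and stable domes. If suspension alone yields GFP, we will transduce before embedding. If no condition does, we will check the vector and dose before repeating.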